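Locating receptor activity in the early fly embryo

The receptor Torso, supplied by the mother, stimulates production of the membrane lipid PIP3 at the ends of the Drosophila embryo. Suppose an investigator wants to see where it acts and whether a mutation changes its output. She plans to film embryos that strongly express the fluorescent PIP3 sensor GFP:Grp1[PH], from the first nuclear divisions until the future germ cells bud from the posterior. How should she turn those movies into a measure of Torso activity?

She must first see what the sensor shows without Torso. In early Drosophila embryos, strongly expressed GFP:Grp1[PH] is enriched at both poles even when maternal Torso is absent. The normal pattern, a bright anterior and a bright zone around a dim posterior gap, is lost, but polar signal remains. Brightness alone therefore cannot establish signaling.

Begin by imaging a few embryos from wild-type and torso mutant mothers side-on, before nuclear cycle 9, with identical settings. If the mutant poles lose their signal, this view works for your line. Otherwise, add a membrane marker to the mutants and reduce PI3K, the enzyme that makes PIP3. A fall in sensor relative to marker suggests real PIP3. If the marker is equally enriched at the poles, normalize to it. If neither happens, try weaker expression or another sensor.

The later posterior buds do reveal Torso loss, as follows.

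1. Mount embryos carrying the sensor and a histone marker posterior end down.
2. With a 60× oil objective, collect 20 µm stacks from the coverslip, in 1 µm steps, every 30 seconds.
3. Align movies on cycle 10 metaphase and include the preceding 300 seconds. Timing matters because torso mutants read low at metaphase but match wild type 150 seconds earlier. Pilot the timing for other perturbations.
4. Segment buds and nuclei in three dimensions. Cytoplasm is the eroded (shrunken) bud minus its nucleus. Membrane is the dilated (expanded) bud minus the eroded bud, keeping pixels above 105% of mean perinuclear cytoplasm.
5. Divide mean membrane by mean cytoplasm intensity in raw images, average buds within each embryo, and plot the time course.

Mutants lacking Germ cell-less (GCL), which targets Torso for degradation, supply a high control. Their heterozygotes also read high, so use true wild type as the baseline. Confirm Torso loss by staining at cycles 13–14 for activated ERK, a separate downstream signal that does vanish from the poles.

Students often ask, "Does anyone know why the poles still glow?" The cause is unsettled. There might be extra membrane, PIP3 made without Torso, or binding to other lipids when PIP3 is scarce. The mutant comparison is needed in all three cases, so do it first.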